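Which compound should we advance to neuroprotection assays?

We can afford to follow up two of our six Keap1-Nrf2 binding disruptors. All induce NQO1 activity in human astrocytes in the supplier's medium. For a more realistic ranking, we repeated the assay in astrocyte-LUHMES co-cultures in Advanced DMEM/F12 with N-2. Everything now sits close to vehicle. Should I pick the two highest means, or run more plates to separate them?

Hold off on both, because you may be ranking noise. Advanced DMEM/F12 can elevate basal Nrf2 in astrocytes, even without neurons, cAMP or GDNF, until Keap1-directed compounds add essentially nothing. Replication cannot fix that.

Run vehicle and 10 nM CDDO-Me for 30 hours on astrocytes in the supplier's medium, your co-culture medium and Neurobasal/B-27. Compare the vehicle activities directly, looking for an unraised baseline with preserved induction. Evidence for Neurobasal is thin and comes from monocultures, so verify differentiation and induction with your neurons, then rank the compounds again.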